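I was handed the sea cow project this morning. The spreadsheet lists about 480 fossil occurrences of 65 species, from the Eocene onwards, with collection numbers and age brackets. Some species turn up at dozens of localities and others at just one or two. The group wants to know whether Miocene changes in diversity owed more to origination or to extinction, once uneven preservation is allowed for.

My usual choice would be PyRate with Gamma-distributed preservation among lineages (-mG), judged by its traces and effective sample sizes. The weakness of that approach appears when thousands of taxa force a move to Gibbs sampling. With -mG on, each replicate can then look settled while giving preservation rates far from the others, so no single run is trustworthy. The remedy there is to drop -mG, after which Gibbs and Metropolis-Hastings give practically the same answers.

But I have 65 species. The default Metropolis-Hastings sampler can handle that comfortably, so I have no need for Gibbs sampling and the troublesome combination never arises. Dropping -mG would only discard the uneven preservation I was asked to allow for. I will keep it and work as normal.

First, I will tidy the names, mark any living species as extant, and retain the records older and younger than the Miocene to limit edge effects.

Second, I will generate ten age-randomised replicates. Fossils from the same collection will share one drawn age, since they were deposited together.

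Third, I will run -PPmodeltest. If it favours preservation that shifts through time, I will place the shifts at stage boundaries and set -pP 1.5 0 to estimate the prior's rate from the data. That gamma prior is a separate thing from -mG.

Fourth, I will run each replicate under Metropolis-Hastings with -mG for 10 million iterations, remove 10% as burn-in, and inspect the traces. I will extend the runs until every effective sample size is above 200.

Fifth, I will compare the replicates, as I would in any analysis, and pool them if they agree.

Finally, I will plot origination and extinction with their credible intervals straight from PyRate. A separate LiteRate stage is unnecessary, because I will have lost no resolution to Gibbs sampling.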